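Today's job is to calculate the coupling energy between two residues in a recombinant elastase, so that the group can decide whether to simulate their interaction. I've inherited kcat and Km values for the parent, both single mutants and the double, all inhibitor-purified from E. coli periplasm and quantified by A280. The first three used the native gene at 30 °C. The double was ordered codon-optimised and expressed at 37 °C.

I can't interpret this cycle yet. Coupling is −RT ln[(double × parent)/(single A × single B)], using kcat/Km, so any bias in the double becomes an apparent interaction. Codons and expression temperature can shift apparent kcat severalfold despite inhibitor purification, and kcat/Km somewhat less. Even twofold would fake about 0.4 kcal/mol.

I'll build the double in the native gene, prepare all four at one temperature, and titrate active sites. The evidence comes from just one other protease, so I have no correction to apply. Simulations can wait until the coupling exceeds the scatter across independent, matched batches.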